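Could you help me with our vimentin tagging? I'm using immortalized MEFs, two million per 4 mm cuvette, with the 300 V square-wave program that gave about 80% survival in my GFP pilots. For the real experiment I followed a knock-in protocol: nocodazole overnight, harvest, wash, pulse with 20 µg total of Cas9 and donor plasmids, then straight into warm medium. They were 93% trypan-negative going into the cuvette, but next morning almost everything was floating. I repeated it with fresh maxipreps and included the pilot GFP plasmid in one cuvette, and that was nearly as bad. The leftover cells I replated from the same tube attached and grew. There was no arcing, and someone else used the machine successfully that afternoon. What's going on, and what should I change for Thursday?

Most likely, 300 V is too much for nocodazole-arrested MEFs. Overnight arrest can make a normally safe pulse lethal, and trypan blue beforehand won't reveal that. The replated leftovers show the arrest alone is survivable, while the fresh preps and GFP cuvette argue against the DNA.

For Thursday, I'd drop the pretreatment and, if cells allow, compare these conditions:

1. Pulse unsynchronized, 70 to 80% confluent cells with Cas9 and donor at your pilot settings. This is your main experiment.
2. Repeat the GFP pilot exactly. If only this survives, suspect DNA load or toxicity and halve the 20 µg. If both die, check the buffer, volume and pulse length.
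3. Wash out nocodazole and allow 3 to 4 hours for division and reattachment before pulsing. Good survival here implicates the arrest.
4. Arrest for 15 hours, no longer, and try 250 V (two 10 ms pulses, 10 seconds apart). This sensitivity may not hold in every line, so check against 225 V, 300 V and unpulsed arrested cells.

Handle the cells gently, get them out of the electroporation buffer promptly, and recover them in antibiotic-free medium. Count attached cells the next morning.

You lose little by skipping synchronization, since plasmid Cas9 takes hours to express and the cells will have left mitosis by then. Vimentin is abundant in MEFs, so a fluorescent tag should be sortable after a week, even at low efficiency. If HDR is too low, try Cas9 RNP next, or pulse untreated cells with your plasmids and 70 µg/ml nocodazole in the cuvette. Plate into drug-free medium and change it after 15 to 18 hours. The gain is uncertain at endogenous loci, so include a matched DMSO control and confirm by junction PCR.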